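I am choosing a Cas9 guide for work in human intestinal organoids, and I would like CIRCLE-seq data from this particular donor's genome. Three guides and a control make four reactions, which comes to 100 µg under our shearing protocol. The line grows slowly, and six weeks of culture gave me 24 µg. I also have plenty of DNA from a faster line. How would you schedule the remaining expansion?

I would hold off on expanding, because you may already have enough. The 100 µg figure reflects sonication, which converts around a hundredth of the DNA into circles. Enzymatic fragmentation can do several times better.

Rehearse with the faster line, provided its DNA was extracted identically. Move it into EDTA-free buffer so the enzymes work, and find the KAPA HyperPlus digestion time that gives 300 bp fragments. Take 4 µg through your usual stem-loop ligation, exonuclease selection, USER and kinase treatment, circularization at 5 ng/µL and Plasmid-Safe digestion.

Four reactions consume 1,000 ng of circles, so your required input is 1,000 ng divided by the fraction recovered. With 24 µg, you need a little over 4%, or about 170 ng from the rehearsal. If you clear that comfortably, proceed with the donor DNA. Otherwise, grow enough to cover the calculated gap.

The rehearsal matters because the yield advantage rests on little evidence, and equal detection sensitivity has not been shown. After sequencing, inspect strange reads for opposite-strand joins, and verify candidates with amplicons from edited and unedited organoids.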